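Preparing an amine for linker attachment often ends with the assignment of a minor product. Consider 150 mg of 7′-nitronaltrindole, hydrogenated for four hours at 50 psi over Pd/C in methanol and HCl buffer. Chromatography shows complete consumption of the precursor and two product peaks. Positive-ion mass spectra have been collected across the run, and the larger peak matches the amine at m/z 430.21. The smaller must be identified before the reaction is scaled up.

The usual approach is to assume over-reduction (+2 Da), but this overlooks the acid as a chlorine source. Despite the reducing conditions, a monochlorinated amine (+33.96 Da) can form, probably by substitution on the phenol ring. Examine the smaller peak for coeluting ions at 464.17 and 466.17 in roughly a 3:1 ratio. Evidence for this reaction is limited and qualitative, so measure its extent in each crude. Remove any chlorinated amine before attaching the linker, since it can also couple. To avoid it, hydrogenate the free base with acetic acid replacing HCl.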